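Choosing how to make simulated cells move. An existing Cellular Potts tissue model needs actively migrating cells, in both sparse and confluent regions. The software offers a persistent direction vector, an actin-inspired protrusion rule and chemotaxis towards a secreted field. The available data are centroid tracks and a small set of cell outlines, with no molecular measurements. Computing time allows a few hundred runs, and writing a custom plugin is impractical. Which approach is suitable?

Use the persistent direction vector. Its two main parameters, propulsion strength and persistence time, can be constrained by centroid tracks within a few hundred runs. If available, choose the version in which direction follows recent displacement, since this lets blocked cells reorient and neighbours align.

Set target area and perimeter from the outlines, and hold temperature fixed. Try five strengths and five persistence times with three seeds each, making 75 runs. Fit sparse-cell speed, direction autocorrelation and mean squared displacement, sampled at the experimental frame interval. Spend about 100 more runs refining the fit, then use the rest to test confluent behaviour with the same motility settings. If only the confluent results disagree and cells are intact, revisit adhesion and the perimeter constraint first.

The actin-inspired rule is better when protrusions and deformation are central to the question, or if the vector model matches the tracks but clearly misses the outlines. It also has just two main parameters and needs no molecular data, but it couples shape, speed and persistence, making them harder to tune separately. Chemotaxis is worthwhile only with evidence of attraction towards a source or other cells, because it adds secretion, diffusion and decay parameters that your data barely constrain.

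Before launching the sweep, watch one confluent run at the highest propulsion strength, with each cell coloured separately, to check that cells stay intact. Despite area and perimeter constraints, propelled cells can fragment and pass through neighbours, which may inflate confluent speeds. If they fragment, or crowding speeds them up, repeat the run with a connectivity constraint. If that removes either effect, keep it on throughout fitting, since it can also alter sparse-cell motion.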